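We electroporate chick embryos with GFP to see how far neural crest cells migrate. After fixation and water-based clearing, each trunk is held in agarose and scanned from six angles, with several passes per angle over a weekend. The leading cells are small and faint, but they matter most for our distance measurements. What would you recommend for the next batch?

Supplement your index-matching liquid with EDTP (Quadrol) at 1 g per 100 g of finished solution, and use that mixture for soaking, making the agarose and filling the chamber. Repeated passes and a weekend at room temperature can push faint leaders below detection, shortening the apparent migration. Turning up the laser only speeds bleaching.

EDTP should make the cells brighter and keep them visible longer, though some loss will remain. Its performance in your medium is uncertain, so verify the refractive index and compare spare sections, with and without it, before and after a practice weekend.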